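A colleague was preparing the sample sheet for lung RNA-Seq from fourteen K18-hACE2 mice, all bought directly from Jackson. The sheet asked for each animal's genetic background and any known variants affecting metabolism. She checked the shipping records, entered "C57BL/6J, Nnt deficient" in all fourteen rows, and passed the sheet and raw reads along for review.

Those entries need evidence from each mouse. K18-hACE2 was founded on C57BL/6J × SJL/J, and even Jackson-sourced animals can carry intact Nnt, so all fourteen rows could be wrong. Count each animal's raw read pairs with exact 31-base matches to Nnt exon 2, which is retained, and exon 9, checking that the latter lies within the deletion. Clear support for both means an intact allele is present. Ample exon 2 without exon 9 indicates homozygous deletion. Settle sparse counts by PCR, and record genotype separately from supplier.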